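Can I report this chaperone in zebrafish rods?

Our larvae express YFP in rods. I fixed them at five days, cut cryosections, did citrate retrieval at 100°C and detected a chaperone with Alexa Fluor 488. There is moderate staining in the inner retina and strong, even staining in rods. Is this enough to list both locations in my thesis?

Leave rods as undetermined, because the reporter could supply all their green fluorescence. Although this retrieval can eliminate GFP, rod YFP can outlast both boiling and borohydride bleaching, as can DsRed. The inner retinal staining may be real if your antibody is validated.

Repeat with a 647 secondary or in non-transgenic siblings, with no-primary controls that include your YFP line. Quenching varies between laboratories, so also photograph unstained transgenic sections before and after retrieval at your usual settings. Keep green reserved unless their rods become as dark as treated non-transgenic rods.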